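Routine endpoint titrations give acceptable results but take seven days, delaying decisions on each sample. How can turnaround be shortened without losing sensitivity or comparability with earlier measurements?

I'd keep the same cells, dilutions and inoculation, but detect infection by immunostaining instead of waiting for cytopathic effect. Antigen appears before visible damage, so three or four days is often achievable, depending on the virus.

First check any daily records you have. If endpoints stop moving by day five, you can simply read earlier. Otherwise, validate the change:

- Set up parallel plates, stain on days two, three and four, and read one conventionally on day seven. Choose the earliest day that matches, watching the highest dilutions because they turn positive last.
- Compare about 20 samples over at least three runs, including weak and partly inactivated material, which often grows late.
- Set acceptance limits beforehand, typically a mean difference within 0.3 log with no loss of weak positives. Apply a correction only if the offset is constant across the range.
- Include the same reference stock in every run to track drift.

If you lack an antibody, qPCR on individual wells can work, provided the signal clearly exceeds residual inoculum. A focus-forming assay can take just one to three days, but changes your units and needs its own comparison. Direct qPCR on samples counts noninfectious genomes too, so it cannot replace titration.

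Meanwhile, use an early reading for provisional decisions, treating it as a minimum titer and keeping day seven for negative or borderline samples.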